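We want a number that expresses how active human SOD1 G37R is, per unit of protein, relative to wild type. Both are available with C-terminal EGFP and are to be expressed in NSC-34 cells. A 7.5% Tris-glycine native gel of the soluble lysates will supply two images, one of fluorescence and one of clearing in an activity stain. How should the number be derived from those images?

The important detail is that NSC-34 cells make their own mouse SOD1, and on this gel it runs too near human SOD1-EGFP for accurate densitometry. The consequence follows from what each image records.

Draw a box around a fusion band containing an amount n of protein. Only the tagged protein fluoresces, so after background subtraction:

F = k × n

Here k is fluorescence per unit of fusion. The stain, however, responds to both enzymes. Within its approximately linear range:

C = c × (a × n + H)

Here a is activity per unit of fusion, H is mouse activity inside the box, and c converts activity to clearing. Division gives:

C/F = (c/k) × (a + H/n)

We want a, but the ratio also contains H/n. This term grows as fusion abundance falls, and it gives even an inactive fusion a positive score. Dividing mutant by wild type cancels c/k but leaves the host terms. Nor can the fluorescence image expose the error, since H does not appear in F.

The solution is to measure a band whose box contains no host activity. SOD1-tdTomato provides such bands in routine use. Its accuracy has not been measured against that of EGFP, and the tag is not proven neutral for activity or dimerization, so a refers to the fusion itself.

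The procedure follows directly.

1. Express wild type and G37R with tdTomato, and prepare untransfected lysate too.
2. Load them on one native gel, with a 4.5% stack over a 7.5% resolving layer, both at pH 8.8.
3. At 4°C, run for 30 minutes at 60 V, then for 2.5 hours at 125 V.
4. Scan to obtain F, and stain that gel to obtain C.
5. Locate mouse SOD1 from the untransfected lane and keep it outside the boxes.

With H removed, C/F is proportional to a. Report C/F for G37R-tdTomato divided by C/F for wild-type SOD1-tdTomato.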